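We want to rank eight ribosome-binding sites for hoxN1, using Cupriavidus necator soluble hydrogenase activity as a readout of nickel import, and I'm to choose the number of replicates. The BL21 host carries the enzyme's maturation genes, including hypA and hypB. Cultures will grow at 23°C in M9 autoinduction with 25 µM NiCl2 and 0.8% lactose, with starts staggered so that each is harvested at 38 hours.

Activity can collapse when the last flasks in a large set are harvested late, but the staggered starts give every culture the same age.

Before counting replicates, though, I see that we're assuming more input always means more signal. When a response flattens or turns downward, that assumption fails, and replication only makes a misleading ranking more precise.

Our input is imported nickel, and our signal is hydrogenase activity. In permease strains under these conditions, 25 µM can already reduce activity and hamper growth. The strongest importers might therefore tie with weaker ones, or even score below them, and I'd reject the very constructs we want.

This enzyme can get enough from 1 µM, where a permease can give a two- to threefold gain. That isn't universal: findings vary between laboratories, and the regulatory hydrogenase under IPTG induction can improve up to 100 µM, for no known reason. So I'll first titrate a no-permease control and the construct predicted to be strongest, in triplicate, at 0, 0.3, 1, 5, 25, 100 and 500 µM. I'll choose a low dose that separates them clearly without slowing growth, and use the scatter at that dose to set the replicate number.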